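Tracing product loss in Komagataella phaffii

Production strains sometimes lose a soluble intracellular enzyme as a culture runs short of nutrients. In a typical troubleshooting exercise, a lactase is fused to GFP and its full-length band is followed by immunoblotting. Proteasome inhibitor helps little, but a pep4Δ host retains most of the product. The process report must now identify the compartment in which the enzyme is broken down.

Better yield shows that product loss requires Pep4, but it does not identify a compartment. Vacuolar proteolysis replenishes amino acids, so disabling it may disturb nutrient signaling and spare proteins that never leave the cytoplasm. The evidence for this is slim and comes from baker's yeast, so test each product directly.

Begin by locating the retained enzyme. Stain both hosts with CMAC during the period of loss, and measure GFP inside and outside the vacuoles. A direct substrate should build up inside them in the protease-deficient host.

Next, seek signs of delivery in the parental host. The tag survives vacuolar digestion, giving luminal fluorescence and a fragment of about 27 kDa. The ratio free GFP / (free GFP + intact fusion) should climb as product disappears and stay low without Pep4.

Last, compare migration before and after phosphatase treatment. A less phosphorylated product in the deletion host suggests that the trigger for degradation has changed.

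Name the vacuole only when accumulation there and Pep4-dependent cleavage accompany rescue. For cytoplasmic product, report a possibly indirect requirement for Pep4.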